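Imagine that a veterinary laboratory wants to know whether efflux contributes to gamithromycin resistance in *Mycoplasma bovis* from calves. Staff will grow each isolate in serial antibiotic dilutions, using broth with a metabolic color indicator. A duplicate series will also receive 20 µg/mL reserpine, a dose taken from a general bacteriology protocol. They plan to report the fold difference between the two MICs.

**1. How do these readings arise?**

Growing cells change the indicator, and the MIC is the lowest antibiotic concentration that prevents this. Anything else that slows growth could lower the apparent MIC and mimic efflux inhibition.

**2. Why might the reserpine addition do that?**

In one medium, 20 µg/mL inhibits the ATCC 25934 lineage of *M. hyopneumoniae*, whereas 5 µg/mL permits normal growth and still reveals large shifts. The likely culprit is reserpine itself, though a solvent effect remains possible. Either way, *M. bovis* needs its own check, with solvent tested separately.

**3. What should the staff do?**

They should grow antibiotic-free replicates at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine, alongside matched solvent, untreated and sterile controls. When untreated cultures turn, they choose the highest dose without lag, confirming it by daily colony counts for 96 hours. Lagging solvent controls mean reducing or replacing the solvent and repeating. They should then run solvent-matched MIC pairs at the confirmed dose, accepting only runs whose reserpine-only, solvent-only and untreated controls turn together.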